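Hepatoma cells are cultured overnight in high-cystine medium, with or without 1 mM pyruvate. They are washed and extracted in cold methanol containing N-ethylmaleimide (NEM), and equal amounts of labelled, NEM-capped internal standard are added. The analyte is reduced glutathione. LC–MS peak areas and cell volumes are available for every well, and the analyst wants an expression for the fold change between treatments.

Begin with what the reagent captures. Let F be the free thiol in an extract and B the amount bound in forms that reopen during extraction. Since NEM removes free thiol irreversibly, complete capping gives a peak area A = k(F + B), where k is the instrument response.

For cysteine, B matters. Pyruvate joins its thiol and neighbouring free amine in a reversible thiazolidine, so F can fall while the sum stays constant. Comparing free cysteine then calls for NEM-free extraction and its stable triose phosphate conjugates as surrogates.

Here, however, the analyte is glutathione. Its cysteine nitrogen is part of a peptide bond and cannot close that ring. The thiazolidine reservoir is absent, leaving A ≈ kF.

An amount S of labelled standard gives A* = kS. Dividing cancels the response, so F = S × A/A*. With equal S throughout, calculate R = (A/A*)/V for each well, where V is cell volume. The fold change is mean R with pyruvate divided by mean R without it.

The usual NEM measurement is appropriate, and it also protects glutathione against oxidation during handling.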